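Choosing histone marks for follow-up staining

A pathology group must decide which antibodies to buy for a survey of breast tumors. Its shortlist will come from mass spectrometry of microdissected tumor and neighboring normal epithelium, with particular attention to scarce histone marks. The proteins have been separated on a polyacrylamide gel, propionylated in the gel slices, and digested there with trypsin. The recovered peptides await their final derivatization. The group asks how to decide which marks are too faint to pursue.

A faint mark should be dismissed only after labeling has been verified. The in-solution phenyl isocyanate (PIC) treatment, 1% stock for 60 minutes, labels gel-derived peptides incompletely and can push scarce marks below detection. Extending the incubation alone may not rescue them.

Under a fume hood, combine 10 µl of peptides buffered at pH 8.5 with 3 µl of fresh 5% (v/v) PIC in acetonitrile. Allow 90 minutes at 37 °C. Because these conditions have had little validation, examine labeled and unlabeled peaks from expendable gel-processed tissue before committing the specimens or ranking marks.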